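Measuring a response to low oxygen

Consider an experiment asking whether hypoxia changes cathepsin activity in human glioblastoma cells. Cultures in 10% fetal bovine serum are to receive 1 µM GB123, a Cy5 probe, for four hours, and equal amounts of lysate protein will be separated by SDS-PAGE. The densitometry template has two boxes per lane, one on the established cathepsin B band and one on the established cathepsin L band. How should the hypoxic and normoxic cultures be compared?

A fluorescent band can survive a denaturing gel without any reaction of the probe's warhead. In serum-grown glioblastoma cells, both GB123 and its warhead-free analog strongly label a band near 66 kDa, apparently serum albumin. This inflates activity estimates whenever a measurement takes it in, as a whole-lane sum does.

Here, however, the boxes enclose only cathepsins B and L, which migrate well below that position. The extra band never enters the numbers. Use the template as it stands, subtract local gel background as usual, and compare each enzyme between the two oxygen conditions.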